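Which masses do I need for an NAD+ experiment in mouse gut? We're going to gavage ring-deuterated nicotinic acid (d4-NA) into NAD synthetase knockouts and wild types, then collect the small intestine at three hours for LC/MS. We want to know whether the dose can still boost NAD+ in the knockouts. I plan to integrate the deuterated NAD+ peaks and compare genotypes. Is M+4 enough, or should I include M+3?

**Best answer:** Include both, but the peak you most need to add is M+0. In the knockout small intestine, d4-NA raises unlabeled NAD+, bringing the total close to that of dosed wild types. Your deuterated peaks would capture most of the wild-type response and miss this one.

Give each genotype a saline group. Quantify NAD+ from M+0 through M+4 against standard curves, correct for natural abundance, and express it per tissue mass. Within each genotype, calculate Δ = mean(dosed) − mean(saline), with a confidence interval, for unlabeled, labeled (M+3 plus M+4) and total NAD+.

An unchanged total means no detectable expansion. If the gain is mostly labeled, your original count is adequate. If it is mostly M+0, report the pool sizes.

Measure nicotinic acid riboside (NAR), nicotinamide riboside (NR) and nicotinamide in the same extracts. More labeled NAR and more unlabeled NR, with nicotinamide unlabeled, support a route that swaps out the labeled base, without identifying the enzyme. To decide whether the dose boosts NAD+, use Δtotal.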